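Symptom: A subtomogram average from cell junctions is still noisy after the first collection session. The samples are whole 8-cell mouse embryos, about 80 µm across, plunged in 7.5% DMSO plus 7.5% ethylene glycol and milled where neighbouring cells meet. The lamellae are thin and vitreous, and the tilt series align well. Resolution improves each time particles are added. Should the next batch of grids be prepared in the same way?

Yes. Keep the preparation and collect more particles. Cryoprotectant becomes an avoidable cause of weak contrast when a whole-embryo recipe is carried over to much smaller samples. Isolated 6/8-cell blastomeres, for example, need only 2.33% of each agent. These samples are intact 80 µm embryos, however, and 7.5% of each is the appropriate dose for that size. Cutting it would risk crystalline ice, and separating the cells would destroy the junctions under study. Freeze the next batch as before, mill more contact sites and continue refining as the dataset grows.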